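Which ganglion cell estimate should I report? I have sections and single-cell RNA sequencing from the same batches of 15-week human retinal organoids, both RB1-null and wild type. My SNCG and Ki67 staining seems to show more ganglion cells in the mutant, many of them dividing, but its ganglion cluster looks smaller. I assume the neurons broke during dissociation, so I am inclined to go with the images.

Proliferating cone precursors in RB1-null human organoids can express ganglion markers, including SNCG. Your stained population can therefore grow while the true ganglion fraction shrinks. Before blaming dissociation, remove doublets, annotate your clusters using many genes, and look for SNCG in the cycling cone cluster. GAP43 and ELAVL3 may appear there too, which makes them doubtful confirmation.

Then restain with a nuclear dye, SNCG, Ki67 and a cone marker, all on one section. RXRγ is an option, but if it excludes wild-type ganglion cells, try CRX or OTX2 and verify tumor labeling. Trace each SNCG signal to its nucleus through a z-stack, accepting only cone-negative cells as candidate neurons. Apical position is a warning sign.

Report the fraction of SNCG-positive cells carrying the cone marker, the fraction of candidates carrying Ki67, and candidates per organoid, since tumor growth alone can shrink a percentage. Follow up cycling candidates with VSX2 to check for progenitors. This exclusion lacks formal benchmarking, so compare the corrected counts with your sequencing again.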